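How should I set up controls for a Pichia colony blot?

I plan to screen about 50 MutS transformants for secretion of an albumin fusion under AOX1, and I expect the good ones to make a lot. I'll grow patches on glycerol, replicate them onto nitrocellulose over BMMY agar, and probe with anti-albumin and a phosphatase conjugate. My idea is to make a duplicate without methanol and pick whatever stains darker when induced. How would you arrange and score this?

Best answer: Put an empty-vector strain on every membrane and score against that. Your rule could discard good clones, because a strong AOX1-driven secretor can stain as darkly without added methanol as with 1%. Dense patches of an albumin-secreting GS115 MutS strain do this over buffered complex agar.

Your fusion may behave differently, so if you want a methanol-free control, test it first. Replicate a producer and the empty-vector strain onto an inducing plate, a 0% plate next to it, and a sealed 0% plate incubated elsewhere. Wash off the cells, stain all three membranes together, and photograph early and late. Count only color beyond the empty-vector patch, since host phosphatases leave a faint stain with long development.

Signal on the neighboring 0% plate but not the isolated one suggests methanol vapor. Signal on the isolated plate rules out omitting methanol as a negative control. Accept that control only if your producer is no darker than empty vector there.

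For the screen itself, pick clones that clearly outstain the empty-vector patch and confirm their supernatants by Western blot.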